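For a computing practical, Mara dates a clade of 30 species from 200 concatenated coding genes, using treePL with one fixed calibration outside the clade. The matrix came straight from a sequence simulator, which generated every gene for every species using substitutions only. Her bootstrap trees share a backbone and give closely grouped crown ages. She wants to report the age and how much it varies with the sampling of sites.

Molecular dates rest on relative branch lengths, which assembly, alignment and filtering can alter without changing relationships.

**1. When does that call for dating several versions of a matrix?**

It does so when divergent sequences could be aligned differently, or incomplete samples could be kept or dropped.

**2. Does Mara face those choices?**

She does not. Her simulator supplied complete sequences in their true alignment, with nothing to assemble.

**3. How should she proceed?**

She should cross-validate smoothing, date the best tree and its replicates, and report the ordinary bootstrap interval, conditional on her calibration and clock model.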